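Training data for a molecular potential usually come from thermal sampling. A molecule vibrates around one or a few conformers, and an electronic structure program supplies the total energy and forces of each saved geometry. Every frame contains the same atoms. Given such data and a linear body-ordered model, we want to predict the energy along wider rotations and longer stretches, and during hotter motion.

Write the model as E = Σ N_Z ε_Z + Σ c_k B_k, where N_Z counts atoms of element Z, ε_Z is its one-body energy, and each interaction function B_k vanishes as the atoms separate.

Because composition is fixed, the first sum is a constant. Because thermal geometries are similar, combinations of the B_k can also be nearly constant across the data. The data thus barely distinguish the two contributions. Elsewhere those combinations vary, so choosing the constant changes the surface's shape, even along nonreactive torsions.

Setting it to the mean energy eases the fit and slightly lowers test errors. However, it places free atoms level with the molecule, and an unsampled barrier can become a descent.

The separated limit supplies the missing condition: ε_Z must equal the isolated-atom energy E0(Z). Compute these in their ground spin states with the training settings, fix them, and fit forces together with

E_bind = E_total − Σ N_Z E0(Z).

Subtract only once, supplying raw energies if the software does it. The targets lie several eV per atom below zero, forcing a deep well that plausibly makes the energy rise away from the data. Centering or a free intercept would undo this.

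Thermal sampling also misses close contacts, so give the many-body basis an inner cutoff and add low-degree pair repulsion. It leaves oscillations elsewhere unconstrained, so minimize

‖Ψc − t‖² + λ‖Γc‖²,

where Ψ and t are the weighted design matrix and targets. Differentiating p times scales a function roughly by its indices to the pth power, suggesting diagonal entries Γ_kk = Σ(n^p + l^p) over radial and angular indices. Select λ and p from validation errors and out-of-range torsion and stretch scans, trading some force accuracy to remove dips.

This argument guarantees only the separated-atom limit. Evidence in between is sparse, so test new scans and recompute snapshots from the model's dynamics at the target temperature. Hotter runs may still need hotter data, and quantitative dissociation energies need fragment data.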